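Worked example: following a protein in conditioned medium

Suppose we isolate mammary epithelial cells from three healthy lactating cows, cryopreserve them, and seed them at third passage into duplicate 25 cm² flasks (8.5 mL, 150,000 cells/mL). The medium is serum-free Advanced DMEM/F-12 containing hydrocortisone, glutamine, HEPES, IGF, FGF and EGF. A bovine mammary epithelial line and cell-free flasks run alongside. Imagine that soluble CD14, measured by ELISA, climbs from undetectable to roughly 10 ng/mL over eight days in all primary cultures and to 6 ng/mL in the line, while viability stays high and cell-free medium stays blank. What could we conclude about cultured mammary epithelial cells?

I first wonder which cells made the CD14, since mammary tissue contains macrophages that could accompany the isolate. Ten ng/mL in 8.5 mL is 85 ng, from about 1.3 million seeded cells. For leukocytes to explain that, a substantial or exceptionally productive population would have to survive freezing and three passages in all three isolates, while being outgrown by epithelium. That seems unlikely. More tellingly, the epithelial line, which should have no leukocyte carryover, reaches a similar concentration.

Could the protein come from the medium or from dying cells? Advanced DMEM/F-12 contains bovine albumin, but the cell-free flasks stay blank, and the undetectable starting level argues against residual serum. High viability makes leakage from dead cells an unlikely main source.

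I would conclude that cultured bovine mammary epithelial cells release soluble CD14 under these serum-free conditions, without an added inflammatory stimulus. The measurement is net accumulation, so it doesn't distinguish secretion from surface shedding, and I would need cell counts before reading 10 versus 6 ng/mL as a difference in output per cell. It makes the epithelium a plausible source of the soluble CD14 in milk, although its share in the animal remains unmeasured.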